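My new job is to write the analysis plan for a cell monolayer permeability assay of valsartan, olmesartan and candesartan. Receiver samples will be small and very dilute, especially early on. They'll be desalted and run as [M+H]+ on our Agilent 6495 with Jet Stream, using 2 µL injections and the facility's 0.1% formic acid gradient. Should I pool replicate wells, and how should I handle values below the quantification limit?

Both questions treat the limit as fixed. Yet it comes from a facility method meant for all comers, and an additive that serves most compounds adequately can serve one family badly. Nothing in the results would show this without a second additive for comparison.

My three compounds are all sartans, and formic acid may leave about 90% of their attainable signal unused. The early samples and the least permeable drug would drop out first. Entering zeros would understate the amount transported, and pooling would sacrifice my estimate of variation between wells. I could be accepting either penalty unnecessarily.

On this source design, switching to 1 mM ammonium fluoride can multiply most sartans' protonated signal by about ten. I couldn't have reasoned that out from other acids, because the phenoxy and perfluorinated ones in negative mode change by only 20–40%, and the cause remains unknown. Nor can I assume the full gain for each drug in our buffer extracts.

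Before fixing the analysis rules, I'll ask for replicate injections at 5 ng/mL under both additives, with the system well flushed between them and the acquisition windows widened. I'll divide mean fluoride area by mean formic acid area for each drug. Then I'll use spiked, desalted receiver buffer to locate where the weaker transition gives a signal-to-noise ratio of 10. If fluoride brings the earliest expected concentrations above that level, I'll specify it in the plan and analyze every well separately.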